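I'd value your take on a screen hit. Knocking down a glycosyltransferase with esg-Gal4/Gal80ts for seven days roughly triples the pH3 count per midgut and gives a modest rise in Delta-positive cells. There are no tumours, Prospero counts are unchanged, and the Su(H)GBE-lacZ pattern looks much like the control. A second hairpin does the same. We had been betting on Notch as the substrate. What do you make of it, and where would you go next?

It looks like a real hit, but Notch is only one candidate. Substantial Notch loss gives clusters of Delta+ cells, excess Prospero+ cells and loss of the reporter. You have more division with apparently normal fates, which commonly reflects a stress response or increased growth signalling. A mild Notch defect also fits. Stem cells have weak Notch activity that helps restrain division and that Su(H)GBE-lacZ misses, and stable βgal can hide a partial drop in enteroblasts.

I'd go in this order:

1. Look for a regenerative response. Check 10xSTAT-GFP, upd3-lacZ, puc-lacZ, dpERK and cleaved Dcp-1 at days two, four and seven, or start with qPCR for upd3, Socs36E and vein. Enterocyte stress before the pH3 rise suggests damage, while early signalling confined to progenitors suggests a direct effect.

2. Test Notch more sensitively. Compare the faint E(spl)mβ-lacZ signal in Delta+ cells between control and knockdown, with Notch RNAi as your floor. Also repeat the knockdown in Notch heterozygotes, alongside heterozygote-only controls. A weaker stem cell signal would support your bet, as would tumours or excess Prospero+ cells only in the combination, though neither proves Notch is the substrate.

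3. Find the responsible cell. Your driver covers stem cells and enteroblasts, and knockdown can persist into new enterocytes. Compare esg-Gal4 plus Su(H)GBE-Gal80, Su(H)GBE-Gal4 and Myo1A-Gal4, all with Gal80ts, using about 15 to 20 guts each.

4. Make MARCM clones, ideally with a mutant allele, and score size, Pdm1 and Prospero at 7 and 14 days. Larger clones with quiet surroundings suggest an intrinsic effect, while extra mitoses outside them point to a secreted signal.

5. Test dependence on whichever pathway lights up. Remove the ligand or halve the dose, since fully blocking EGFR suppresses division whatever its cause. Rescue with RNAi-resistant wild-type and catalytically dead enzyme before hunting substrates.

The enzyme's family should narrow that hunt. EGF-repeat modifiers keep Notch plausible, heparan sulphate enzymes suggest Dpp, Wg, Hh or Upd signalling, and mucin-type enzymes suggest adhesion or barrier defects.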